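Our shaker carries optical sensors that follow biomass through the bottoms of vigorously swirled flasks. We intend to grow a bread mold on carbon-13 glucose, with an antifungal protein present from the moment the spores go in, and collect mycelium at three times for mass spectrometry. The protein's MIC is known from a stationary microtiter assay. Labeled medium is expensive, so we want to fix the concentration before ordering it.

Every labeling measurement requires mycelium, which requires spores to grow at the chosen dose while shaken. A stationary assay never measures that. Shaken cultures can lose about 95% of their biomass near MIC/130 and all of it at twice that dose, despite heavier seeding and richer medium. Even MIC/40 could therefore waste the label.

It follows that the dose must come from the sensor flasks. Rehearse the run with unlabeled glucose, an untreated control and twofold steps from MIC/16 to roughly MIC/1,000. These ratios rest on little evidence, so widen the series as needed. Choose reproducible inhibition that leaves enough weighed mycelium at the earliest harvest.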